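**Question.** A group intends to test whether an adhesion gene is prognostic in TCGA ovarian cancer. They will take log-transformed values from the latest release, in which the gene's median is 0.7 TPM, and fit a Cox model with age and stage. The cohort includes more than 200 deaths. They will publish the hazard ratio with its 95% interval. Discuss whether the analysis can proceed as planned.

**Model answer.** Overfitting is a common fear in survival work, but 200 deaths are ample for three predictors.

Less obviously, all the stated uncertainty is calculated after one measurement procedure has been adopted. When the procedure itself accounts for much of the variation, an equally defensible one can move the estimate further than readers would expect. Protein modellers face something similar when they rank simulation models by repeated runs of one protein: the error bars exclude differences between proteins, which may overturn the ranking.

The fixed element here is the release's pipeline. A gene below 1 TPM yields few reads, so rules for annotating and assigning them may matter as much as biology. Standard quantifications of the same TCGA patients can then correlate at only about 0.4. The group could declare the gene prognostic, or uninformative, when another download would suggest otherwise.

The plan needs a second quantification, since changing the logarithm or pseudocount leaves patient ranks intact. The group should obtain both STAR and legacy RSEM values, fix the primary source before examining survival, and analyse only primary tumours from shared patients. They should measure correlation and median-split agreement, standardise each source, and fit identical Cox models. Both hazard ratios per standard deviation should be published with their intervals and the agreement statistics. If the conclusions diverge, the primary estimate stays primary and is described as sensitive to processing.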